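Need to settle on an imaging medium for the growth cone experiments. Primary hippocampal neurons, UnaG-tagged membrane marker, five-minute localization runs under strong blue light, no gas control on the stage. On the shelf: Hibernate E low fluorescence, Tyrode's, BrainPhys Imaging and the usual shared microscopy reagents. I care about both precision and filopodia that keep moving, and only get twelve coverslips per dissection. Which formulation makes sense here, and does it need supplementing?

I'd use Hibernate E low fluorescence with added bilirubin, and pilot an oxygen scavenger. Hibernate holds its pH in air, gives little background and supports embryonic neurons well. BrainPhys Imaging is the better choice with CO2 control, but tends to drift alkaline without it. HEPES-buffered Tyrode's with glucose is your fallback if background is limiting, provided you match its osmolality to the culture medium.

I'd supplement as follows:

1. Add fresh bilirubin, starting at 0.3 µM and rising towards 1 µM if localizations are sparse. Keep it dark, with DMSO at or below 0.1%.
2. Include 0.5 mM GlutaMAX, but leave out B-27 and serum during imaging, because albumin binds bilirubin.
3. Try glucose oxidase and catalase, which may help both your aims. UnaG keeps blinking at low oxygen, with more photons per flash, and strong blue light is less likely to freeze cells, probably because less reactive oxygen forms. The cell-line recipe is 560 µg/mL glucose oxidase and 400 µg/mL catalase in DMEM with 2% glucose and 75 mM HEPES at pH 8. Neurons may not tolerate its osmolality or the hypoxia, so start with 0.05 to 0.1 mg/mL glucose oxidase and the full catalase, using Hibernate's own glucose and no thiols. Even this can strip oxygen from a sealed chamber and acidify it, so use a generous volume, add it just before the run, then check the pH and wash it out.

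Spend four coverslips on a pilot, two with scavenger and two without. Let each settle for 10 to 15 minutes at 35 to 37 °C, then record filopodia in transmitted light before and after a full run, including an unilluminated growth cone. If both stall, suspect the medium or hypoxia. If only the illuminated one stalls, try more scavenger, reduce the power or image in bursts. Keep the scavenger for the remaining eight only if precision improves and motility survives. Otherwise, accept poorer precision and use less light.

Use TIRF, start with 10 to 20 ms frames, and close the field stop to spare the soma. Reconstruct in windows of a few seconds, since filopodial movement will otherwise blur away any precision you gain.

Check osmolality before the first coverslip. Neurobasal is unusually dilute, and a jump into roughly 300 mOsm Tyrode's can itself make filopodia retract.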